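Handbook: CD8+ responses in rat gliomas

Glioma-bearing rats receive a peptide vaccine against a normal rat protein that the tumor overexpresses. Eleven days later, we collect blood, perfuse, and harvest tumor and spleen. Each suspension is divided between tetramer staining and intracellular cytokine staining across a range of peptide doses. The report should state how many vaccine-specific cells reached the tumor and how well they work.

These cells are newly primed, self-reactive, and inside a tumor, so they may bind tetramer poorly yet answer abundant peptide.

1. Report both background-subtracted frequencies separately. IFN-γ divided by tetramer is no functional fraction, because the denominator may miss cells.
2. Divide tetramer frequency by top-dose IFN-γ frequency. Values below one in glioma but near one in blood suggest undercounting. Evidence is narrow, so check each rat.
3. Compare responders' peptide sensitivity, IFN-γ intensity, and CD107a with spleen, because impaired cells still score positive under strong stimulation.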